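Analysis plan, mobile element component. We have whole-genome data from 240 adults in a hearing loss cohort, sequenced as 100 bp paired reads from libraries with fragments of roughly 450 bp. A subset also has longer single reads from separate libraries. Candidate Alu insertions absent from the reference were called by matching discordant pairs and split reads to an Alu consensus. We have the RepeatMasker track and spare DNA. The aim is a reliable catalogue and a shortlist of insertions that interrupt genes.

A small uniform pad around reference Alus would leave two artifacts, so we will build two masks.

1. We will exclude every candidate within 200 bp of a 7SLRNA annotation. Alu descends from 7SL RNA, so these loci yield reads matching the consensus, yet their srpRNA class escapes a SINE/Alu selection. Even a few such calls could distort our shortlist, because true coding insertions are very rare.
2. We will exclude pair-only calls within one fragment length of any reference Alu, starting from an upper percentile of each library's distribution. Ordinary pairs of extreme length look discordant and imply insertions hundreds of bases away. Surviving pair calls need two fragments on each side.
3. Calls with uniquely anchored split reads will bypass the wide mask, since they do not depend on fragment length. For short split reads, we will first validate calls beside Alus and keep a narrow mask if artifacts persist. Unrelated repeats stay unmasked.

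Neither width is proven optimal. We will plot candidate density against distance to each annotation by evidence type, pad until the excess disappears, and count known insertions lost. PCR will cover random calls from each method and, separately, the gene-interrupting candidates.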